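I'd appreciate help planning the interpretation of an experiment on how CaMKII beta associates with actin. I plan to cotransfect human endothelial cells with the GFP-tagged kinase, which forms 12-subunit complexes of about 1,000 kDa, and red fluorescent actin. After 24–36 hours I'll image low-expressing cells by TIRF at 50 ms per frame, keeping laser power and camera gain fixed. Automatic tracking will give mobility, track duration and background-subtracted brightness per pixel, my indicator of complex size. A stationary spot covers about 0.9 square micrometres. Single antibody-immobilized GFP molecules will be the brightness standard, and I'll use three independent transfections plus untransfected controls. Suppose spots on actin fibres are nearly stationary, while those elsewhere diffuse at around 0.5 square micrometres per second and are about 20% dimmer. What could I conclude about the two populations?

The obvious reading is that larger complexes are bound to actin while smaller ones diffuse. However, brightness per pixel also falls when a spot moves during the exposure and spreads its light.

At 0.5 square micrometres per second, a complex moves roughly 0.3 micrometres in 50 ms, against a stationary spot radius of about 0.5 micrometres. Depending on how the spot boundary is defined, that spreads the same photons over roughly 10–25% more area, lowering brightness per pixel by roughly 10–20%. This is comparable to your whole difference, and it affects only the mobile population. Immobilized GFP cannot correct for it, and further transfections will reproduce it.

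To compare sizes, sum the background-subtracted intensity over an aperture wide enough to capture the blurred spot, using early frames before bleaching. You could also use 5–10 ms exposures at higher power and see whether the gap closes.

You can conclude that fibre-associated complexes are much less mobile, consistent with actin binding, but the two populations could well be the same size.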